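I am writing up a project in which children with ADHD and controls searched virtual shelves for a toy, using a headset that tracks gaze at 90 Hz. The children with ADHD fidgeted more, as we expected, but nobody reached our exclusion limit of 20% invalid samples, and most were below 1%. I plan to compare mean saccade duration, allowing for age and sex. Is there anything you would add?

Add `duration ~ group + age + sex + percent_invalid`, using each child's loss during the search as a continuous slope. Your saccades span roughly five samples, so tiny gaps can shorten them, and passing exclusion does not make the groups equally well tracked. Keep the term even though fidgeting belongs to ADHD, because saccades clipped by fidgeting are recording errors. Compare loss with a rank-sum test and check its overlap between groups. Present both models with confidence intervals. If the difference fades, say it cannot be distinguished from tracking quality, remembering that adjustment can also remove real effects.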